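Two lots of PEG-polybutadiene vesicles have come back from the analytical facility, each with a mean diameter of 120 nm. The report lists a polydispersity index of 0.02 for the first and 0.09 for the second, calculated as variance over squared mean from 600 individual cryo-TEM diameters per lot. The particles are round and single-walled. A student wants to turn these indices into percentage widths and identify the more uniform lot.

Start with how an index is produced. In dynamic light scattering, particles contribute decaying signals weighted by their brightness, and the index is inferred from slight curvature in the logarithm of the combined decay. Aggregates and weakly scattering small particles can then make its square root a misleading width and reverse a ranking. Such an index needs support from microscopy and X-ray scattering.

Here, however, each vesicle supplied one directly measured diameter and counted once, without being dried. For N diameters d, the mean is m = Σd/N and the variance is s² = Σ(d − m)²/(N − 1). The reported index is s²/m², so its square root is s/m by definition. Halving every diameter changes s and m equally, making this the relative radius spread too.

The student can therefore simply take square roots. The first lot has √0.02 ≈ 14%, which is relatively narrow, and the second has √0.09 = 30%, which is broad. With hundreds of vesicles counted, sampling uncertainty is far smaller than that gap. The first lot is the more uniform.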